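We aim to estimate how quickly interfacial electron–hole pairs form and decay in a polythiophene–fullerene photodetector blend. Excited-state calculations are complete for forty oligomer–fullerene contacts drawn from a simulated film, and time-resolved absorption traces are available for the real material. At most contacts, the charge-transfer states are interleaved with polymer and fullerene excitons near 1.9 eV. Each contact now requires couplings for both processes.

Each contact will undergo multistate fragment charge difference analysis spanning the ground state and all low excitations. We will diagonalize the donor-minus-acceptor charge matrix, group neutral and charge-transfer eigenvectors, and rediagonalize the transformed Hamiltonian within groups, leaving couplings between them.

Two-state analysis is inadequate because the 1.9 eV gap amplifies contamination from excitons. Even fairly pure states risk 30- to 100-fold inflated recombination couplings, while separation shifts about threefold at most, either way. Published experience varies, so we will verify stability with additional states and test both approaches against the traces.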